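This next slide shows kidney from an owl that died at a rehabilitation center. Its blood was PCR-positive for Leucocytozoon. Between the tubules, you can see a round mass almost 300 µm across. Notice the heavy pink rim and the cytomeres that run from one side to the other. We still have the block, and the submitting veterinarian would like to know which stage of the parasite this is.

You probably want to say megalomeront, but small meronts jammed into a vessel can look just like this. So ask what the rim is. Stain the next section for smooth muscle actin, and look for lining cells, red cells inside an unbroken wall, and branches. Capsules can express actin too, so you need both staining and anatomy to call it an intravascular meront cluster. For a megalomeront, find one swollen host cell with a giant nucleus. With neither, leave the stage open. The evidence behind these rules is slim, so check several levels.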